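To find out which proteins need an adaptor for delivery into host cells, Legionella researchers delete the adaptor, IcmS, and measure export. Unfortunately, the mutant also destroys a core transporter component on reaching stationary phase. Export drops even for cargo that needs no adaptor, however carefully the cultures are matched.

Users of any mutant face this risk: removing one function can undermine another that the assay needs, and the readout adds the losses together. Consider a typical request for our plate reader.

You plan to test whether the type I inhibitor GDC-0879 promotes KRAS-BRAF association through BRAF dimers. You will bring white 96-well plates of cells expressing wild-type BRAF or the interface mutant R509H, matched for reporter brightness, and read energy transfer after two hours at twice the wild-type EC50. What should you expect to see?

Your comparison also needs the rest of the system to survive a targeted change, and linked parts may not. The dimer interface corresponds to the adaptor, and the drug pocket to the transporter. Expect a smaller mutant signal, which will tempt you to assign the entire drop to missing dimers.

However, R509H itself loosens type I inhibitor binding by a factor of about four to seven, while leaving type II binding normal. Microbiologists can escape their problem by harvesting earlier, but yours is built into the protein, so changing the timing won't remove it.

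Book our tracer-displacement assay first, and bring both purified kinase domains. We determine tracer affinity for each protein, then a Ki for every compound you intend to use. Use these to widen your cellular dose range, but not as correction factors for the signal. Add a dimerization plate at the same doses, and attribute a lost response to lost dimers only once comparable drug occupancy is confirmed.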